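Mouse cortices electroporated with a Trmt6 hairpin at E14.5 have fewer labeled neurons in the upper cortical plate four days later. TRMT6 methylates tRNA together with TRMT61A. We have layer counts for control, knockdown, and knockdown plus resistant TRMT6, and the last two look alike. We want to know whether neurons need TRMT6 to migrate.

TRMT6 works only when paired, yet the rescue supplied one subunit. Positioning reflects assembled enzyme, C, which cannot exceed either soluble target, T, or available partner, P. Thus C ≤ min(T, P).

Adding TRMT6 cannot lift the ceiling set by P, and unpaired protein may aggregate. Specific and off-target defects can therefore both resist rescue.

To separate them, raise both terms. Co-electroporate resistant TRMT6 and TRMT61A with the hairpin, alongside each alone, knockdown, and control. Recovery with only the pair supports specificity. Imbalance remains a hypothesis here, so compare soluble TRMT6 with and without TRMT61A.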